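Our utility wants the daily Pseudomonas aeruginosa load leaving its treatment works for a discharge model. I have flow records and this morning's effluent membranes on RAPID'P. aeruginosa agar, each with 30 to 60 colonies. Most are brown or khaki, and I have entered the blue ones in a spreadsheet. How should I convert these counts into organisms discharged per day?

Restreak every blue, green and brown-tinged colony directly on the same agar before calculating anything. Most true effluent colonies are brownish, and your blue tally probably represents mainly other species.

After 21 ± 3 hours at 41.5 °C, count the streaks showing those colours. Expect roughly a quarter to fail, because some background organisms grow only on the membrane, whereas almost all P. aeruginosa regrow.

Daily load equals retained colonies / litres filtered × litres discharged daily. Evidence across treatment works is sparse, so verify a selection by MALDI-TOF.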